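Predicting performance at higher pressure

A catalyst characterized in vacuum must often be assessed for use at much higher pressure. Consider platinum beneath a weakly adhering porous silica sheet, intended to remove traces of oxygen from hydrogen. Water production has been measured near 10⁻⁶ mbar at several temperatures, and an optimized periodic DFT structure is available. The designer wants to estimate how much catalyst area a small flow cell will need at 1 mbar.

The required area depends on the rate, and a step that is unimportant in vacuum may control it at higher pressure. Some barriers can shift by roughly 0.7 eV with the sheet's lateral position, which is unknown here. Full relaxation assumes free sliding, whereas pinning excludes it. Freezing all coordinates additionally prevents lifting and probably inflates repulsion. The prediction should therefore be carried through two limiting cases.

1. Construct every state from the optimized structure, relaxing the adsorbates and upper platinum layers.
2. For one series, fix all film atoms at their starting x and y, with z free. For the other, release all film coordinates and record the sliding.
3. Calculate nudged elastic band paths in each series and on uncovered platinum. Use low oxygen coverage for hydrogen dissociation and intermediate coverage for water formation. Never mix energies between series.
4. Include entry of both reactants and escape of water through every film layer. Take the highest point along the hydrogen adsorption and desorption path as its transition state.
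5. Evaluate k = (k_BT/h) exp(−ΔG‡/k_BT), where ΔG‡ is the free energy barrier, and apply site area and pressure factors. Solve each model at both pressures.
6. Multiply each step's forward and reverse constants by the same factor to find which steps affect the rate. Estimate water coverage as formation rate per site divided by the escape constant. A value approaching one signals trapping.
7. Compare predicted rates and apparent activation energies with the vacuum data. Then divide the required oxygen removal rate by each model's removal rate per unit area at 1 mbar.

Agreement in vacuum may only mean that entry controls both models there. They can diverge once water accumulates, and neither is reliably the slower. Report differing areas as a range. Because absolute rates are uncertain and trapping at higher pressure is only a possibility, measure a small sample at 1 mbar before building the cell.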